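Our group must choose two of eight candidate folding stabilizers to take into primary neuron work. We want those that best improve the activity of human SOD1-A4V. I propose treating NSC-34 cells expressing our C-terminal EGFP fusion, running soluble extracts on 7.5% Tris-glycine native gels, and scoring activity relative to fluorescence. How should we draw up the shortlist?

Change the reporter before ranking anything. On these gels, mouse SOD1 sits too close to the EGFP fusion to measure them accurately apart. It adds clearing without adding fluorescence, so a compound that boosts the host enzyme could win a place.

Use A4V-tagged with tdTomato, a choice grounded in its distinguishable bands in actual use rather than in accuracy benchmarking. Include vehicle and untransfected controls. Scan each gel, stain it, and score only the fusion's clearing divided by its fluorescence. Advance the two compounds that most consistently raise that score above vehicle.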